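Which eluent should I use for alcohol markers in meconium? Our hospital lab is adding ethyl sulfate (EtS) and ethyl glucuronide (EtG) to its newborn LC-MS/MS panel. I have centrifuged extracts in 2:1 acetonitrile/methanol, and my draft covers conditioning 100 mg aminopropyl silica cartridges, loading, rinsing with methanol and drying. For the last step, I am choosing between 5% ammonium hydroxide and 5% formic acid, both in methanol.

Either choice brings meconium impurities off with your analytes, so elute in stages, using 1 mL portions.

First collect EtS with 5:95 ammonium hydroxide (25% stock)/**acetonitrile**, which leaves EtG and the impurities on the cartridge. Next remove the impurities with **1% formic acid in methanol**, followed by methanol, and dry for 3 minutes. Finally collect EtG with **3% formic acid in methanol**. Evaporate the two eluates separately.

Keep that order, because EtG is only known to withstand the dilute acid after the ammonia step. Check your washes for losses using spiked meconium.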